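Routine heating can strip a mixture of its delicate components while leaving it looking much the same. Mosquitoes readily drink artificial blood meals made with heat-treated plasma, for example, yet their resident bacterium Wolbachia fails to show the rise in transcripts that follows unheated meals. Heating disables something in the plasma, and repeating the experiment merely repeats the omission.

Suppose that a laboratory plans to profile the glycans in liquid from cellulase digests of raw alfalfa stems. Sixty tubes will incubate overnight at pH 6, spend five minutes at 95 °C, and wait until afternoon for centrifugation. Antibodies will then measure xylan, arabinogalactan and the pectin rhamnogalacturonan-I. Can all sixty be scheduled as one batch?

The timetable depends on treating heated liquid, like that plasma, as equivalent to fresh. In un-pretreated grasses it isn't: this brief heating can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating proteins to which they are attached. For alfalfa that is a suspicion, but it could make a rich source look poor.

First compare replicate heated and unheated enzyme-free samples, keeping heat only for antibodies whose readings agree. Otherwise, choose batches small enough to process promptly, since cold only slows the enzyme. Ice each for five minutes, spin at 4,000 × g for 15 minutes at 4 °C, filter at 0.2 µm, and snap-freeze aliquots for storage at −80 °C.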